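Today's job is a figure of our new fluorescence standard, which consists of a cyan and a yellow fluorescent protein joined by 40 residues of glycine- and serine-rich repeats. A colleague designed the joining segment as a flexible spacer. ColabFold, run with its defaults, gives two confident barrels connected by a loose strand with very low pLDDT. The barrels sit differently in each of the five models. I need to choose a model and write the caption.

A glycine-rich stretch drawn as coil deserves a moment's thought. In a natural structural protein, long repeats may have many relatives that MMseqs2 fails to align, and the coil may reflect that omission. There I would inspect depth residue by residue and rerun with Jackhmmer before dismissing the region.

This segment, however, was designed to be flexible. It has no evolved fold or natural family for the search to overlook, and further matches would merely share its composition or come from other engineered linkers. Coil is the expected answer, so the default prediction will do.

I will check that both barrels are complete and superpose well on their known structures. Then I will look at the predicted aligned error between them, which should be high if their relative placement is undetermined. I will draw the top-ranked model, coloured by pLDDT. The caption will say that the spacer is shown in one arbitrary conformation and that the distance between the barrels should not be used to calculate energy transfer efficiency.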